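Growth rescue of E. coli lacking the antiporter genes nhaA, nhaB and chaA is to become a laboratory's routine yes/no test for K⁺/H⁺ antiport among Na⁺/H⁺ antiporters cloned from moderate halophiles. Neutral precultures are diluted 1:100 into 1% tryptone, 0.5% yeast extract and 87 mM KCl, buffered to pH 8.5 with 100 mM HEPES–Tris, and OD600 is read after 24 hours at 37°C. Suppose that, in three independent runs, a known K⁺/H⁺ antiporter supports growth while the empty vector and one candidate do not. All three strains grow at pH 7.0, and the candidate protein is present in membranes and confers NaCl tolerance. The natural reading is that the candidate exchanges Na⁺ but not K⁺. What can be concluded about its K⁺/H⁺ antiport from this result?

The readout is growth, so the question is whether K⁺/H⁺ exchange could occur without producing it. Growth at pH 7.0 excludes gross toxicity of the construct, while membrane localization and NaCl tolerance indicate a functional protein under the conditions of those tests. The controls and three runs show that rescue is reproducibly detectable, at least for one antiporter.

To rescue alkaline growth, an exchanger must export cations and import protons fast enough to hold the cytoplasm near pH 7.6. At an external pH of 8.5, those protons move against a roughly eightfold concentration gradient. Taking cytoplasmic K⁺ as 200 to 300 mM, against about 90 mM outside, potassium supplies only a two- to threefold gradient to drive them. An electrogenic antiporter, importing more than one H⁺ per K⁺, can draw on the membrane potential to make up the difference. An electroneutral one cannot, and would stall or run backwards. A real K⁺/H⁺ antiporter could therefore fail on thermodynamic grounds alone.

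Even with favourable coupling, the protein must work at pH 8.5. Antiporter activity often depends steeply on pH, and the NaCl tolerance is not stated to have been measured at this value. Exchange that peaks at pH 7.5, or is too slow to support growth, would give the same final OD600 as no exchange.

Potassium is also not the only available substrate. Tryptone and yeast extract contribute millimolar Na⁺, to which this strain is especially sensitive at alkaline pH. Another candidate could thus rescue by exporting Na⁺ alone. Indeed, this candidate's failure despite available Na⁺ is compatible with poor activity on either ion at pH 8.5.

The result shows only that the candidate does not rescue growth in this medium. Its K⁺/H⁺ antiport remains undetermined, and rescue cannot serve as a yes/no test. Specificity should instead be assigned from K⁺-induced dissipation of a pH gradient in everted vesicles across approximately pH 6.5 to 9, with Na⁺ as the positive control and empty-vector vesicles defining background.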